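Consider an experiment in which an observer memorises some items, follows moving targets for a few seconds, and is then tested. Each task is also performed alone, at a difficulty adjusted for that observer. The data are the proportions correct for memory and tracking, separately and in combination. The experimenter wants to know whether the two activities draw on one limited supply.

Suppose they share capacity C, and tracking alone uses T. With tracking inserted into the memory delay, the observer may still give it T, leaving memory C − T. Tracking accuracy then stays unchanged, exactly as independence predicts, however carefully it was calibrated.

To separate these explanations, remove the timing that invites this allocation. Cue both tasks simultaneously, present both probes simultaneously, and only afterwards request one randomly selected answer. Both tasks now stay relevant over the same interval, so sharing should lower each below its single-task accuracy.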